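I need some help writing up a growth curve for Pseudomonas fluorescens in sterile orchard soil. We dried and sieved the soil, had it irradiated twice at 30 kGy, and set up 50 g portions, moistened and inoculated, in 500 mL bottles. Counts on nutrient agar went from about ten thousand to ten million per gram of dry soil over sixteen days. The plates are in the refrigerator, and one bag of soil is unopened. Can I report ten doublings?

You cannot yet, because your final count is only an upper bound on recoverable P. fluorescens. Two rounds of irradiation do not guarantee sterile soil. Just ten survivors per gram, doubling twice daily, would reach your final count in ten days. That may not have happened, but you need to check.

First, sort the colonies on your saved plates by type and test representatives with strain-specific PCR. Pink ones hint at Deinococcus, although color proves nothing. Calculate log2(fN/N0), with f the confirmed fraction, N the final total and N0 the starting inoculant count.

Second, moisten replicate portions from the unopened bag, leave them uninoculated and incubate them as before. Plate at intervals through day sixteen, keep the plates a week or longer and state the detection limit.

If those plates stay empty and the colonies are yours, report ten net doublings. If survivors appear, they may also have held your strain back. In that case, autoclave every bottle of moist soil for a new run, starting with 20 minutes at 123°C, retest, and include uninoculated bottles throughout.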